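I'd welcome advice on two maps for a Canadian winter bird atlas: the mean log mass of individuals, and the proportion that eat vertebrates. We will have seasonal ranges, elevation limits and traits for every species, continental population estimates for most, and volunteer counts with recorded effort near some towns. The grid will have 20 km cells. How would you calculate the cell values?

You want averages over individuals in places where nobody has counted individuals, which invites filling the gap with a proxy. Whether that helps depends on two errors. Omitting abundance matters only insofar as it covaries with the trait. Using a poor proxy adds error whether it covaries or not.

Your natural proxy is population divided by range area. In winter birds, though, mass says almost nothing about local abundance, so there is little bias to cure. The proxy probably lets locally uncommon species dominate, giving you heavy and light patches that readers would mistake for ecology.

Start by weighting every species equally. This usually reproduces abundance-weighted ground values as well as the proxy does, or better. Clip winter ranges by elevation, overlay them on an equal-area grid, and retain species without population estimates. For a cell with S species, divide summed log mass by S, and the number of vertebrate-eating species by S.

Next, hold out widely separated count sites and calculate their observed values from effort-corrected numbers. Regress mapped on observed values, recording R² and slope, and repeat with any candidate weights on identical species sets. The evidence is limited and there are exceptions: vertebrate eaters can be mapped better with climate-based abundance models. Decide separately for each map, and leave equal weights in place unless an alternative validates better.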